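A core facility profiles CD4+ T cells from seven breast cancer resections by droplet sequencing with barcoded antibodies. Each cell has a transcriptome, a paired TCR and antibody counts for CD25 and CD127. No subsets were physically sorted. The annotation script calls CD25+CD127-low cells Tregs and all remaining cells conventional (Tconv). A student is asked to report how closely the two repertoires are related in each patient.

**Question 1. How should the student group the cells, and why?**

She should use background-corrected antibody counts to define three groups: CD25-negative with any CD127 level, CD25+CD127-low, and CD25+CD127+. The script follows a blood convention, but in breast tumors the double-positive cells can resemble activated Tregs and carry many of the same clones. Calling them Tconv then scores sharing between two Treg-like groups as sharing between lineages. This happens whether antibodies are read by fluorescence or sequencing. Deleting the cells would hide a possible intermediate, so she should keep them separate and provisionally call them Treg-like.

**Question 2. How can she test those labels?**

Support for this expectation is limited, so she should compare all three groups within each tumor. Treg-like double-positive cells should express FOXP3, CTLA4, CCR8 and LAYN, with activation genes such as TNFRSF4 and TNFRSF9. These should distinguish them from Tconv, though perhaps not from Tregs. IL7R should be detectable but below the Tconv level. High CD40LG, TCF7 and ANXA1 without the Treg program would instead favor conventional identity. She should inspect individual cells, since averages can conceal mixtures. She should also flag CD25+CD127-low cells with little FOXP3 and abundant CXCL13, PDCD1 and IFNG, whose regulatory identity is uncertain.

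**Question 3. What should her report contain?**

Each patient needs all three pairwise Morisita–Horn similarities, calculated as 2Σxy / (Σx² + Σy²), where x and y are a clone's frequencies in the two groups. She should list clones common to all three and sum the within-Treg frequencies of clones shared with each other group. Pooled values serve only as a sensitivity analysis. In place of sort impurity, she should check whether doublets or borderline antibody counts explain rare matches. Her report cannot establish suppression or the direction of any conversion.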